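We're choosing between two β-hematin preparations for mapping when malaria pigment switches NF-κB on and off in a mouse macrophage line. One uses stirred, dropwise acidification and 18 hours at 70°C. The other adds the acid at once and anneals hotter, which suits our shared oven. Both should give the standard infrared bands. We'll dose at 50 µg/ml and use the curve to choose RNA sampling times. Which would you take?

Two routes to the same solid can give different physical products. Abrupt precipitation tends to start many small crystals, while gradual precipitation lets fewer grow larger. Weight for weight, the small ones present more surface for cells to respond to.

Your second route favours aggregates of crystallites around 0.1 µm, well below the parasite's 0.5–1 µm, with the same infrared bands. In a mouse macrophage line these are more potent than parasite-sized synthetic crystals, raising IFNγ-induced nitric oxide roughly threefold instead of twofold, probably because of that surface. They also make NF-κB activation stronger, faster and briefer, which you couldn't deduce from geometry. You could end up scheduling all your RNA samples around an early peak peculiar to the preparation.

Take the first route and verify the size it delivers. Stir during dissolution, spread the acid addition over 20 minutes to about pH 4, and stop stirring for the annealing. Look for uniform 0.8–1.0 µm crystals by scanning electron microscopy and Cu Kα (031) and (131) peaks about 0.3° wide. Remake anything near 0.8°, after allowing for your instrument. Because lipid-bearing natural pigment can exceed acid-precipitated material in activity, a gentler response isn't automatically the authentic one. Run a natural-pigment time course at equal heme before fixing your sampling times.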